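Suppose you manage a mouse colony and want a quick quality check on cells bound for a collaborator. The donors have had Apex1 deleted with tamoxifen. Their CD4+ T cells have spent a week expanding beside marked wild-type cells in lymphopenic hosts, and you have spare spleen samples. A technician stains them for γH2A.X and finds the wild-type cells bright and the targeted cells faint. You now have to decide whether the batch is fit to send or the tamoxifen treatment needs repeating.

It is tempting to reject the batch, since a repair mutant ought to light up. Yet faint staining is what we would predict from a successful deletion.

Look at the controls. Normal dividing T cells are bright because γH2A.X follows ongoing replication and repair signaling. Apex1 nicks DNA at abasic sites. Take it away and those sites accumulate uncut, while the cells cycle less and die more. Damage rises as the stain falls.

So confirm deletion by genotyping or by measuring Apex1 protein. Then divide mutant by wild-type γH2A.X intensity in each host, expecting less than one, with naive cells as your low reference. Compare again at equal DNA content, and equal division number if you used a dye, to see how much cycling explains. To establish that repair has failed, count abasic sites in sorted cells with an aldehyde-reactive probe, and stain for annexin V and cleaved caspase-3.

Remember that we are extrapolating to spleen from modest lymph node evidence, and laboratories do not all agree. Check the direction in both tissues with verified knockouts.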